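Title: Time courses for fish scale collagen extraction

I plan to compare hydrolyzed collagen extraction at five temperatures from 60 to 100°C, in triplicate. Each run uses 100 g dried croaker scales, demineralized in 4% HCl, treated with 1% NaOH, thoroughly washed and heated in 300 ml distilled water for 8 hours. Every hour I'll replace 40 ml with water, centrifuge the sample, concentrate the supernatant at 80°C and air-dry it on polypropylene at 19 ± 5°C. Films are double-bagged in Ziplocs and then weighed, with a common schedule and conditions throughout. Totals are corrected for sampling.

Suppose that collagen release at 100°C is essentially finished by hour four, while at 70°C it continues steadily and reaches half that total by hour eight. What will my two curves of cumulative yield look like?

Your balance responds to everything left in the film, including water, salts and other proteins. If no collagen dissolved, you would see only a small, early residue of washout material. After demineralization, alkali treatment and thorough washing, that should be minor.

Retained water deserves a thought, since the more degraded peptides made at 100°C could dry differently. However, air-dried gelatin holds roughly 10 to 15% water, and with common drying and bagging, your films will probably differ by only a few percentage points. To erase a twofold gap, the 70°C films would need to be more than half water, and visibly wet. Evaporation from the vessel could also concentrate later samples, so keep it covered and at the volume your correction assumes.

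Expect the 100°C curve to climb steeply and level off at about hour four. The 70°C curve should rise almost linearly, reaching roughly a quarter of that plateau at hour four and half at hour eight, still climbing. Individual 100°C films will get about 13% lighter each hour after release ends, because you replace 40 of 300 ml, but your corrected total will stay flat. Both curves will sit modestly above the true dry yields, with their shapes preserved.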